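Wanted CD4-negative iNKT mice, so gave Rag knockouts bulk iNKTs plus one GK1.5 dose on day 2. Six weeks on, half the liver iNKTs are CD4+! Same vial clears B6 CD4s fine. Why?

Most likely, some CD4+ iNKT cells survived the single dose and grew back once the antibody cleared. In a Rag knockout, a few survivors have weeks to expand without competition. Your B6 result shows that the vial works, but clearing conventional T cells from blood or spleen is an easier test than eliminating iNKT cells from tissues.

The other possibility is that there was little killing in the first place. GK1.5 can coat cells or lower their surface CD4 without removing them, particularly in tissues. Rag knockouts retain the phagocytes that do most of the clearing, so I would not blame the strain itself.

Next time, remove the CD4+ cells before transfer. Sort live, single, TCRβ+, CD1d tetramer+, CD4-negative cells with a conservative gate, aiming for at least 99% purity. Depleting with CD4 beads first shortens the sort. Allow roughly three times as many donors for the same dose, because most B6 iNKT cells are CD4+, and give controls an equal number of bulk iNKT cells sorted with the same tetramer, since staining can activate them.

To distinguish rebound from failed killing, examine liver and spleen from two or three treated and untreated recipients about five days after dosing. Near absence of CD4+ iNKT cells points to later rebound, whereas plenty of survivors means poor depletion. Count absolute numbers and stain with RM4-4, because bound GK1.5 blocks both GK1.5 and RM4-5 staining and can make failure look like success.

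If you cannot sort, or CD4+ cells still appear, combine bead depletion with about 200 µg of GK1.5 intraperitoneally at transfer and weekly thereafter, with an isotype control group. Bear in mind that lingering antibody will also hit any CD4+ cells you transfer later.

You could try the same weekly dosing in your existing mice, checking a liver after two weeks. I would use them only as a pilot, though, because they have already had six weeks of exposure to CD4+ iNKT cells.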